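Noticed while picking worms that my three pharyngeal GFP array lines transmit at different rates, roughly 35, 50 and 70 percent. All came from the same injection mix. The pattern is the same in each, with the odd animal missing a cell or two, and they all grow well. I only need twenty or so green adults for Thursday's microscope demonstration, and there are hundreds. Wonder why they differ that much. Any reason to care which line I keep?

No, any of them will do for Thursday. Each line carries its own independently assembled extrachromosomal array, and arrays differ in size and structure, which affects how reliably they segregate. Rates of 35 to 70 percent from one mix are ordinary, and the occasional missing cell is just the array being lost during mitosis.

Keep the 70 percent line, since it saves picking, and maintain it by transferring a few green animals each time. Pick thirty or so green L4s onto a fresh plate on Wednesday and you'll have nice young adults for the demonstration.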